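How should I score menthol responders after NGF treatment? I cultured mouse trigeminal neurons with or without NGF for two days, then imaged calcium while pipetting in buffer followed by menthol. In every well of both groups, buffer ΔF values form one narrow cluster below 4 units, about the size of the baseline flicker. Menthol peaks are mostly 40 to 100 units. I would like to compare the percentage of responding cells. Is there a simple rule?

The standard starting point is each well's mean buffer ΔF plus three standard deviations, and that is the right choice for your data.

It goes wrong when a pretreatment makes neurons react to the force of the addition. The buffer recording then includes real calcium transients, which can drive the threshold high enough to exclude agonist responders. That situation calls for capping the threshold at a fixed noise boundary and counting the buffer responders separately. Your buffer values, though, are no larger than baseline flicker, including in the NGF wells. Your control is measuring noise, so a cap would add nothing useful.

Go ahead and calculate ΔF the same way for both additions, as the smoothed peak minus the baseline immediately before it. Work out the threshold from all the cells in a well, count those whose menthol ΔF is higher, and divide by the number of neurons analyzed there. Then compare the percentages with and without NGF, treating independent culture preparations as your replicates.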